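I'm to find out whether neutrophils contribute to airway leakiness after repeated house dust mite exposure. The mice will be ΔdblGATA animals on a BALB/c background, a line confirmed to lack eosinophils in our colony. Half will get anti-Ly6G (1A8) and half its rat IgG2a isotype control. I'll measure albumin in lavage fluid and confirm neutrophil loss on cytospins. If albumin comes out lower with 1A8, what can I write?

I should write that the result supports a neutrophil contribution to the leak, and run the experiment as planned. The time to hesitate over 1A8 is when lungs are full of eosinophils, since it can lower those cells too and their work then gets credited to neutrophils. Here both groups lack eosinophils from the start, so the antibody has none to take away and their loss cannot explain a difference in albumin. I'll compare 1A8 with the isotype, confirm neutrophil depletion as intended, and read the outcome in the usual way.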